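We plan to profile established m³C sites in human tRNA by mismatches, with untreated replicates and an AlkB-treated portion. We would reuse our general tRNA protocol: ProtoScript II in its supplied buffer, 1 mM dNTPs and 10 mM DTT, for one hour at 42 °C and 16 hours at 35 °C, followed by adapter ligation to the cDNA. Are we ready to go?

Genetic variants can masquerade as modifications, but they won't respond to AlkB, so your treated portion covers that.

Carrying an enzyme over from other work is risky when its record elsewhere is the only evidence that it suits the new target. With m³C, such records mislead: general fidelity and m¹A bypass point towards HIV-derived enzymes, yet HIV-1 RT can stop more and mutate slightly less than ProtoScript II.

Your protocol, however, already uses an enzyme and conditions known to work on m³C itself. In that buffer, with those concentrations and incubations, ProtoScript II reads through with strong misincorporation and detects nearly all well-established human tRNA sites. Run it as written.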